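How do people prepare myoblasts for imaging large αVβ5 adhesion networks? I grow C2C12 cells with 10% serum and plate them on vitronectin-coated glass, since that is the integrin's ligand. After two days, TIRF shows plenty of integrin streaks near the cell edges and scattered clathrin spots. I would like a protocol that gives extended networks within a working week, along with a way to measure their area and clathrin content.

**Best answer:** The coating matters most. Vitronectin gives focal adhesions first, small reticular adhesions around day four and large networks by about day ten. Fibrillar collagen I gives networks in one to three days, despite not being a classical αVβ5 ligand.

1. Chill your coverslips and reagents.
2. On ice, combine eight volumes of rat-tail collagen I (3–4 mg/mL) with one volume of 10× DMEM.
3. Add one volume of 10× reconstitution buffer, giving about 26 mM sodium bicarbonate and 20 mM HEPES. Confirm a pH near 7.4.
4. Spin at 9,000 g for 3 minutes at 4 °C.
5. Spread it very thinly on the cold glass with a pipette tip, since TIRF penetrates only 100–200 nm.
6. Wait 5 minutes on ice, then polymerize for 30 minutes at 37 °C in 5% CO₂.
7. Keep the surface wet, seed in 10% serum and fix after 48–72 hours.
8. Stain stonin1, clathrin and αV. Good mouse β5 antibodies are scarce, but tagged β5 also works.
9. Outline interconnected structures positive for integrin and stonin1, confirming that they lack paxillin and vinculin. Stonin1 also labels isolated plaques and retraction fibers, so shape matters.
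10. Divide the clathrin-positive area inside your outline by the whole outlined area to get coverage.

Never draw the outline from clathrin, because most of the network has none and you would miss it.

For controls, Matrigel should suppress networks while leaving coated pits, and β5 depletion should make stonin1 diffuse.

Nobody has settled why collagen works, so do not assume a dilute acidic coating or serum-free medium will do. Its speed advantage also rests on representative images. Check it yourself by scoring the fraction of cells with networks on both coatings at 24, 48 and 72 hours.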